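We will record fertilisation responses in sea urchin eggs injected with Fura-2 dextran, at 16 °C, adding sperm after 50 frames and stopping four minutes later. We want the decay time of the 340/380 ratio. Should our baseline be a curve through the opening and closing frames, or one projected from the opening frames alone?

Both options concern a reference that may wander, and a wandering divisor creates changes of its own. Some AKT inhibitors, for example, lower that protein's total amount by an unknown route, exaggerating phosphorylation expressed against it.

Your divisor is the 380 nm signal. Faster fading there would prolong apparent recovery, and slower fading would shorten it. But closing frames can mix that drift with leftover calcium, so fitting through them would make the eggs seem to recover early.

Choose the projection. Fura-2's ratio does not guarantee cancellation of fading, although your conjugate's drift must be measured. Fit D(t) = a·exp(−bt) before sperm addition, with either sign of b, and multiply the whole trace by D(0)/D(t). Check that unfertilised eggs stay flat, then subtract baselines and fit the decay.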